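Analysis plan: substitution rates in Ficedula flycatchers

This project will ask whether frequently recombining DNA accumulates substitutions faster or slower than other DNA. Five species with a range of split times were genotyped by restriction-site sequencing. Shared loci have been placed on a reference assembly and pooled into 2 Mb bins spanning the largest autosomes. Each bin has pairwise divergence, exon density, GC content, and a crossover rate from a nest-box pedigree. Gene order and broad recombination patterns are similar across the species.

Scattered loci still sample chromosome ends, where heavy recombination can accompany faster substitution. Pooling all bins could therefore give a positive trend even if the interior trend is negative.

1. We will plot divergence by position for progressively older splits, and trim only where the excess lies at the ends.
2. For each pair, we will calculate the divergence–recombination covariance using all bins and then the central 50%, moving the boundary around the upturn to test the sign.
3. We will regress each set of covariances on split time. The slope estimates twice the covariance between substitution rate and recombination. Correlation is unsuitable because its denominator grows with time.
4. We will compare the change with present-day diversity–recombination covariances to assess ancestral population effects, and examine exon density and GC content.
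5. Intervals will come from resampling identical blocks across pairs.

Both estimates will be reported. An increasingly negative interior covariance will indicate slower substitution at higher recombination, consistent with purifying selection, although mutation rate variation remains possible. Support for such reversals is mixed, so each chromosome will be tested separately.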